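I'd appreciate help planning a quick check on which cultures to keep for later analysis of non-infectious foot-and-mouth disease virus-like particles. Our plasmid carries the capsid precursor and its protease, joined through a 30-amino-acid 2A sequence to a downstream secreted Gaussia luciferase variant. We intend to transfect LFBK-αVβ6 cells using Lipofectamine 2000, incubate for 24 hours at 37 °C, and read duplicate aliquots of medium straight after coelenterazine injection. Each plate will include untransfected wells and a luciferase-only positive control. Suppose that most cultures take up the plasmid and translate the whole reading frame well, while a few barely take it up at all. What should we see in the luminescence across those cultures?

Each ribosome that reads through your construct should release the upstream protein at 2A and then make luciferase with an extra N-terminal proline. Its signal peptide should still direct secretion, so the enzyme accumulates in the medium while capsid proteins stay mostly in the cells. Some product may remain fused or unsecreted, but a 30-residue 2A generally separates efficiently, and Gaussia is bright and stable enough that losses would have to be nearly complete to hide good expression. Its flash decays quickly, which your immediate reading handles.

Could the reporter or leftover 2A residues impair capsid processing? The luciferase separates during translation, and the short tail stays on the protease's C-terminus, outside its active site, so serious interference is unlikely. It also wouldn't erase the luminescence, because 2A separation needs no protease activity.

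You should therefore see most cultures reading well above untransfected wells, plausibly by orders of magnitude as a rough estimate, and the few poorly transfected ones reading much lower, near background. Even good cultures may fall below the luciferase-only control, since the transcript is longer and the protease can suppress host expression. Keep the bright cultures, and leave confirmation of processing and assembly to your later analysis.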